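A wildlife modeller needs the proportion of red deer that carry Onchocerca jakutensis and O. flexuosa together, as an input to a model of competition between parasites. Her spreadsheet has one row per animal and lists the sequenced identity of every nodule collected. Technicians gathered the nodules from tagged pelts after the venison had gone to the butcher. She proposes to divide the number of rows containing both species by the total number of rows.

The telling detail is that the venison left before anyone looked for nodules. To see why this matters, follow an infection from the animal to the spreadsheet.

First, let m be the true proportion of deer carrying both species. Both form nodules beneath the skin.

Second, skinning divides that layer. O. jakutensis nodules cling to the pelt, whereas O. flexuosa nodules mostly remain in the fascia of the back muscles.

Third, a mixed infection is recorded only if both species are detected. Let a be the probability of finding O. jakutensis in a doubly infected deer, and b the probability of then finding O. flexuosa too. Among n deer, the expected number of mixed records is n × m × a × b.

Fourth, dividing by n shows that her proposed figure estimates m × a × b. It approximates m only when both probabilities are near one. On pelts, b is unknown and may be near zero. Common co-infection could therefore yield no mixed records, which her model might read as competitive exclusion.

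Fifth, recovering m would require dividing by a × b, and no established correction factor exists. More sequencing cannot help, because the missing nodules never reached the laboratory.

The remedy is therefore to raise b through new sampling. She should select deer regardless of visible nodules and match each pelt to its carcass before trimming. She should search the inner pelt, especially the lower back and thighs, and then the carcass fascia from shoulder blades to sacrum and over the thighs. Each nodule needs a recorded surface and an identification by morphology and nd5 or cox1.

Her estimate is then the number of deer with both species divided by the number examined on both surfaces. Evidence on how cleanly skinning separates the species is limited, so she should also tabulate species against surface for her own processor.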